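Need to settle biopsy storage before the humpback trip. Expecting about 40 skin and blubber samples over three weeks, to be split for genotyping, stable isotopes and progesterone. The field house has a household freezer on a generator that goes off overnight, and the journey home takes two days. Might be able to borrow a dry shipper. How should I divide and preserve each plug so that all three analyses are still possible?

Borrow the dry shipper, since it covers both the nightly power cuts and the journey. Keep plugs on ice and divide them within a few hours, using a fresh blade for each whale to separate skin from blubber.

- For genotyping, put a third of the skin in at least five volumes of 95% ethanol, or in salt-saturated 20% DMSO, which is easier to fly with. Both tolerate room temperature.
- For isotopes, freeze the remaining skin without preservative, since DMSO and ethanol can shift the values.
- For progesterone, freeze the whole blubber core untreated in its own cryovial. Aim for at least 100 to 150 mg, and confirm your lab's minimum.

You need at least 23 days of cold plus the outward journey, which exceeds many shippers' working hold time. Charge it fully, weigh it daily beforehand to estimate nitrogen loss, and arrange a refill if it's marginal. Keep it upright, open it once a day, and clear it with the airline. Check your CITES permits if crossing borders.

Without the shipper, pack the freezer with frozen water bottles, keep the samples in an insulated box among them, and confirm with a logger that they stay frozen overnight. Travel with them on dry ice. If freezing proves unreliable, dry the isotope skin at 60°C or over silica gel, and give the blubber your coldest space.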